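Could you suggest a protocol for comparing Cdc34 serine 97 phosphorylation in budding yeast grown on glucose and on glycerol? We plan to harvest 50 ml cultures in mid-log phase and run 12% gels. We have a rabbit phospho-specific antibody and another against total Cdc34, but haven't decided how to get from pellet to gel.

You'll be judging a modification in living cells by what remains detectable in an extract. A preparation can recover a protein well yet lose the signal from its modification. Here that could blank both phospho lanes and hide any effect of carbon source.

Heating cells in SDS can do this to Cdc34 phosphoserine 97, even with phosphatase inhibitors, while total Cdc34 stays visible. The reason is unknown, so choose your extraction by comparison.

Split one culture and snap-freeze two pellets. Extract one in hot SDS. Break the other with glass beads in about 300 µl of cold, buffered 1% Triton X-100 containing 50 mM NaF, 5 mM EDTA and protease inhibitors, then add loading buffer without heating. Run 50 µg of each on one gel, and adopt whichever gives the higher phospho-to-total ratio.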